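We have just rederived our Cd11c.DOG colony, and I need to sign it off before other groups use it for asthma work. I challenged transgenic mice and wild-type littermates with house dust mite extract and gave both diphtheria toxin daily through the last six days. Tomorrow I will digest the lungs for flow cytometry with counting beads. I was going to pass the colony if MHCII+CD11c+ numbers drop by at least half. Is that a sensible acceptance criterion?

Base acceptance on the loss of XCR1+ cDC1s and Mgl2+ cDC2s, and drop the threshold for total dendritic cells (DCs). With repeated dosing in inflamed lung, CD64+ inflammatory DCs can climb above wild-type numbers and make up the entire deficit. A good colony could show no fall in either MHCII+CD11c+ or CD11b+ DCs.

Add XCR1, CD11b, Mgl2, CD26 and CD64 to tomorrow's stain. Remove macrophages using several markers together, since a blanket CD64 exclusion also removes inflammatory DCs. Using your challenged littermates to place gates, divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory cells, then find the Mgl2+ cDC2s.

For each subset, calculate depletion as 1 − (mean transgenic count / mean wild-type count). Pass the colony if both conventional subsets clearly fall, along with plasmacytoid DCs and alveolar macrophages. Investigate if cDC1s and those last two populations persist.

The evidence for this offset comes from one fungal allergy model, so mite extract may behave differently. Check by setting any inflammatory DC gain against the conventional DC loss, in cells per lung.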